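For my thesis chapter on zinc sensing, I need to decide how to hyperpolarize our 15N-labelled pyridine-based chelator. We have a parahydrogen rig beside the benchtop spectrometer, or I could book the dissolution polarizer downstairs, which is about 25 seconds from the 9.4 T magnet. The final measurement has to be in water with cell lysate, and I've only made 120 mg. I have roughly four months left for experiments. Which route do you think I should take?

I would use the dissolution polarizer. It delivers an aqueous sample directly, whereas SABRE works best in methanol, and a chelator may bind and disable the iridium catalyst. Solving that and removing the catalyst could consume your four months.

The main risk is losing polarization during the 25 second transfer, so test that early:

1. Use about 10 mg to measure the free and zinc-bound 15N shifts and T1 values at 9.4 T, including in lysate. A free T1 below about 10 seconds would be discouraging.

2. Practise with unlabelled chelator to find a clear glass, starting near 0.5 M in DMSO and water with 15 mM trityl.

3. Budget 5 to 10 mg per shot, keeping half your material for final measurements. Sweep the microwave frequency and allow two to three hours for buildup.

4. Dissolve in about 4 mL of ordinary water, and transfer in a magnetic carrier. Compare HEPES near physiological pH with NaOH at pH 12 to 13, if your chelator tolerates it. The related ring nitrogen in nicotinamide can relax within seconds at low field when neutral, even in D2O, yet survive in base. This varies between labs, so check it on your compound. Avoid EDTA and phosphate, which compete for zinc, and treat the buffer with Chelex instead.

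5. Mix with zinc and lysate at the magnet, since binding may shorten T1, and acquire with 10 degree pulses. Neutralize basic shots there first with pretitrated acid in HEPES, mixing quickly and thoroughly, as this can cost most of the signal.

If three shots give little signal, remove the radical and retry. Switch to SABRE-SHEATH only if a 5 mg trial polarizes well and survives transfer into water. Set a six-week deadline, with thermal zinc titrations as your fallback chapter.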